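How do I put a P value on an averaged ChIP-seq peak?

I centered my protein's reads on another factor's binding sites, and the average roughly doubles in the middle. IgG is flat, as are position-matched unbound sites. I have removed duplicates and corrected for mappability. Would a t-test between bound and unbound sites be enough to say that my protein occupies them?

No, because everything you describe can happen without your protein being there. Bound sites often have accessible chromatin and can contribute two to three times as much DNA before immunoprecipitation. Your unbound sites needn't share that property, IgG may have too few reads to expose it, and neither correction removes it.

Get similarly deep input from the same cells and protocol, process it identically, and plot it at both sets of sites. For each bin, calculate R = (bound ChIP/bound input)/(unbound ChIP/unbound input) from summed counts. Put those four counts into Fisher's exact test. Then repeatedly shuffle the bound and unbound labels, keeping each site's ChIP and input together, and use a stricter cutoff if clearly over 1% of bins reach P < 0.01.

If R stays around one, you have no detectable enrichment beyond input. If it rises, make sure the denominator isn't simply dipping. Active promoters and highly transcribed genes can also beat input nonspecifically, so confirm with an independent assay or show loss of signal using the same antibody in knockout cells. Without input, call it read accumulation of undetermined origin.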